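Day seven is when people harvest dendritic cells from mouse marrow cultures, and I read today that it suits only one kind of progenitor. Another kind peaks after the second week, probably because it goes through several intermediate stages. Harvested on the customary day, it looks nearly barren.

I also read about morpholinos, synthetic molecules that make cells skip part of an RNA. They peak within days in flat cultures, but can keep gaining for weeks in mature retinal tissue, possibly through slow uptake and long persistence. An early sample makes a good one look poor.

In both, an appointment fixed for the prompt cases gets the tardy ones written off.

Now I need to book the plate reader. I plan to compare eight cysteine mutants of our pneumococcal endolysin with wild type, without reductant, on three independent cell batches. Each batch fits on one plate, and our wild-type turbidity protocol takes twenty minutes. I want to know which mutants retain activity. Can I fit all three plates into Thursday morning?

My twenty minutes is that day-seven harvest, and the mutants may be the slower progenitors. If they are, three plates would just reproduce the same underestimate, and I could list working enzymes as dead. With morpholinos one can also repeat the dose, but I shouldn't top up sluggish wells, since lag depends on concentration and the comparison would be spoiled.

The lysis curve can be sigmoidal, with an impaired variant sitting almost still for over an hour, then dropping fast and killing about as well as wild type. So I'll book three separate half-days and record each plate for at least three hours, leaving room to overrun. Every plate gets equal enzyme concentrations and enzyme-free wells. My spreadsheet needs one column for lag and another for maximal rate, and I'll shorten later runs only once I've seen the slowest variant finish.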